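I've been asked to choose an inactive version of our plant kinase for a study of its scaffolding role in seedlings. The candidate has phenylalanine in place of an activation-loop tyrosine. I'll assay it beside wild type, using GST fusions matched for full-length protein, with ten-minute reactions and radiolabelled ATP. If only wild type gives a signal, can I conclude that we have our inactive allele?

The obvious worry is too little mutant in the tube, but matching full-length protein covers that. What remains is that one modified form is speaking for the native molecule. An appendage can shift how near a protein is to a functional threshold, and so decide whether another change shows. In worms, tagging LIN-28 weakens it unnoticeably, yet enough to hide the developmental defects normally caused by deleting its gene's repressive elements.

My error could run the opposite way. GST might magnify a mild defect, and we would credit scaffolding for whatever a still-active kinase did in seedlings. The evidence is narrow and the mechanism unsettled, but a loop mutant of this sort can be nearly silent with GST and active with maltose-binding protein, even when wild type works with both.

Before choosing, I'll make candidate, wild type and a conventional kinase-dead control with both tags, and cleave some of each. I'll measure autophosphorylation and substrate phosphorylation in the linear range. The candidate counts as inactive in vitro only if it stays near the dead control every time.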